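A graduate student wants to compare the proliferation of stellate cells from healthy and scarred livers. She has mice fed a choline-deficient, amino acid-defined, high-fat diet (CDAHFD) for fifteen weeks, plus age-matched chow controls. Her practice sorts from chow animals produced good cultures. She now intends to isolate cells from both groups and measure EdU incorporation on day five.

**1. Most people would rely on the sterile technique that worked in practice. What is the flaw?**

It only keeps outside organisms out. CDAHFD livers probably already contain bacteria from the intestine, which can spoil one preparation after another. That explanation is tentative, so she should inspect a trial diet culture, a chow culture and buffer alone each day. Growth in just the first suggests a tissue source, which liver 16S qPCR can help assess.

**2. What should she change?**

Every solution following the EGTA perfusion needs penicillin at 200 U/mL, streptomycin at 200 µg/mL and gentamicin at 70 µg/mL, from the enzyme mixture through to the sorting buffer. Antibiotics should remain in the medium in case of survivors. Both groups need the same treatment, since effects on proliferation are unknown.

**3. Should she discard large, droplet-rich cells that autofluoresce green?**

No. They appear to be stellate cells, so fibrosis involves more than droplet loss. They are easily damaged, and she should collect them separately through a 100 µm nozzle at 25 psi. Co-staining for desmin, CD45 and F4/80 will help distinguish them from macrophages.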